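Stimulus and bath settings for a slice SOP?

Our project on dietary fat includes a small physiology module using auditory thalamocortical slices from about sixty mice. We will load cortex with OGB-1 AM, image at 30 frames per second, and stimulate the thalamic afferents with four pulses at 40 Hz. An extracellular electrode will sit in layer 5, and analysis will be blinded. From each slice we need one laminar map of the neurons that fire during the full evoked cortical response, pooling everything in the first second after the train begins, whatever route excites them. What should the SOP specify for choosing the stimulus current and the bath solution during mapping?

The endpoint is every neuron recruited during the full response, so recurrent cortical firing is part of the signal. A short 40 Hz thalamic train can trigger a network burst, or UP state, lasting hundreds of milliseconds. Minimal stimulation would often miss that event, while one fixed current would confound recruitment with how much of the pathway survived slicing. The layer 5 electrode provides a direct way to set the current in each slice.

Current does more than excite thalamocortical axons. It can drive corticothalamic cells antidromically and recruit their collaterals. That would undermine a claim about monosynaptic input, but this map accepts any route of excitation. Direct spread into cortex is unlikely with a distant electrode and a current only modestly above burst threshold.

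The bath also determines which circuits participate. High divalent concentrations or NMDA receptor blockade would suppress the polysynaptic firing being measured, whereas GABA blockade or magnesium removal would encourage epileptiform recruitment and distort the laminar pattern. Neither departure serves this experiment.

OGB-1 buffers calcium and enters astrocytes, and its loading brings DMSO and Pluronic, but routine washout and neuronal identification are adequate here, particularly as glial responses are generally slower. Imaging at 30 frames per second cannot separate pulses 25 ms apart, which costs nothing when the whole second is pooled. Titrating each slice could conceal a dietary shift in threshold, but threshold is not the requested measurement.

Specify ordinary carbogenated recording ACSF, with about 3 mM potassium, 2 mM calcium and 1 to 1.3 mM magnesium, without receptor blockers. In each slice, raise the current until the four-pulse train reliably evokes the full, prolonged network response in layer 5, then hold it there for mapping. I am confident that this standard approach suits your endpoint.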